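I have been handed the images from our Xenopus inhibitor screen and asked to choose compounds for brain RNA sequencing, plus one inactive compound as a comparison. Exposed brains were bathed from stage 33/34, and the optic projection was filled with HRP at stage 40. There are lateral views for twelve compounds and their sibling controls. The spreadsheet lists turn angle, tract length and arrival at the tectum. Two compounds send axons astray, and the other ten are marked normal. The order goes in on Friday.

These are whole-eye fills, and every column describes the axons that got through. If many stopped at the mid-diencephalic turn while the rest carried on, angle, length and arrival could all look normal. The tract would just be thinner afterward. My "inactive" comparison could therefore be a real hit, so I need to rescore before choosing.

The timing is suitable. Treatment preceded the turn, and by stage 40 most control axons have arrived, so immaturity should cause little taper.

I will use a few controls to fix landmarks for the turn, rules for tract edges and how far along to search. On coded images, I will measure W1, the width at the turn perpendicular to the tract, and W2, the greatest width beyond it. **I need W2/W1 for every well-filled brain, including those with an innervated tectum.** If axons reach the turn but none pass, W2 is zero. Tracts that never reach it get their own tally, as do straying and loose bundling.

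Then I will compare each compound with its siblings, which should sit near 1. A substantial stall might halve that.

For any hit, I must inspect both widths, since spreading at the turn also lowers the ratio. Spreading farther on could conceal a stall in my inactive candidate. Endings clustered at the turn would support stalling, whereas scattered endings would call for a later time point to test slow growth.

Sequencing brain also assumes that the drug acts there. Electroporating a dominant-negative construct into the brain, sparing the eye, and finding similar narrowing would support that. I can assay sema3a and slit1 too.

The ratio has support from only this choice point, does not give the fraction stalled and can miss a whole tract turning wrongly. I will keep the angles beside it when I pick the samples.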